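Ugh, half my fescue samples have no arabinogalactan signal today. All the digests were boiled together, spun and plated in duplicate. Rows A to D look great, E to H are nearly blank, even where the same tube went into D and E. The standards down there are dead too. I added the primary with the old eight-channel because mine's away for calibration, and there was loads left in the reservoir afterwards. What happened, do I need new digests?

You almost certainly don't need new digests. The old eight-channel probably delivered little or no primary to rows E to H. The same tube working in D but not E clears the samples, as do the dead standards, and the leftover antibody points to that step.

Fit fresh tips, draw up coloured water at your usual volume, and compare the levels before dispensing into a spare plate. If reseating the tips fixes it, that half wasn't sealing. If the same four stay low or drip, the seals or pistons need servicing. If all eight work, the pipette or reservoir was probably tilted, leaving four tips drawing air.

Coat a fresh plate from the remaining digests and use a tested multichannel or a single-channel pipette. Rerun the whole set with standards, putting duplicates in opposite halves so another failure can't take out both.

If sample is short and the plate is still wet and hasn't had stop solution, you can wash it and repeat from the primary, but treat that as a qualitative check. Rows A to D are usable if their duplicates agree and they have enough working standards. Record E to H as missing data, and label that pipette before someone else borrows it.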